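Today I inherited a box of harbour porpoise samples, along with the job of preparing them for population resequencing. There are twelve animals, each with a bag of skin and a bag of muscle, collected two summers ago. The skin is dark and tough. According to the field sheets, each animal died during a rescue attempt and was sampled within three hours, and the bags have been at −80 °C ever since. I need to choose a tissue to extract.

Would muscle give me longer DNA? It might if these porpoises had mummified outdoors, where skin can weather and yield lots of short fragments while the flesh underneath stays protected. But these were sampled within hours of death and spent the intervening years in a freezer. I have no reason to give up skin's better yield and purity, so I will digest skin overnight as usual. Since labs disagree somewhat about tissue rankings, I will confirm fragment size on our routine electrophoresis run before shipping.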